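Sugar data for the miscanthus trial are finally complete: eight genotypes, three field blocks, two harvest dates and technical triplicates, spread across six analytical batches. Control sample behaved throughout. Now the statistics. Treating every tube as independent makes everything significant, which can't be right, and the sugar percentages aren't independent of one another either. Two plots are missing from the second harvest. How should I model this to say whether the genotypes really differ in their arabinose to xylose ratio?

Use a linear mixed model on the log of the arabinose to xylose ratio, with the plot as the experimental unit. Calculate the log ratio for each tube, then average the triplicates, giving 46 observations from 24 plots. The shared total cancels in the ratio, which deals with the dependence between percentages.

In R, with lmerTest, fit lmer(logratio ~ genotype * harvest + block + (1|plot) + (1|batch)), with all predictors as factors and a unique ID for each plot. Use Kenward-Roger F tests. Genotype should have roughly 14 denominator degrees of freedom, so a much larger number suggests a coding error.

Keep the two incomplete plots without imputing anything. The model handles them, provided their loss was unrelated to composition. Drop batch if its variance is zero or it simply mirrors block or harvest. If triplicates were split across batches, analyse individual tubes and add (1|plot:harvest).

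Look at the interaction first. If it matters, compare genotypes within each harvest, and otherwise average over both. Use emmeans with Tukey adjustment, back-transforming to report fold differences with 95% confidence intervals, and check the residual plot.

If the fit gives trouble, a genotype plus block ANOVA for each harvest is a sound fallback. With only three blocks, a nonsignificant result may still leave room for a useful difference, which the intervals will show.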